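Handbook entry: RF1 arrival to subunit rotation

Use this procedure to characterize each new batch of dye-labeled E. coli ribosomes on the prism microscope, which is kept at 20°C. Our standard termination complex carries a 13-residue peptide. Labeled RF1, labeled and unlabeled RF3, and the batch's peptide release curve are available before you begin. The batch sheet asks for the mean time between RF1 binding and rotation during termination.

The usual shortcut adds peptide release time to the rotation time after RF1 rebinds, but it misses a slow, RF3-independent activation step that only first terminations include. Expect our complex to wait about 15 s even with saturating RF3.

1. Start filming before RF1 reaches the peptide-bearing complexes, because each terminates only once.
2. Log the sample temperature, because activation accelerates nearly fortyfold by 30°C.
3. Collect six minutes at 10 frames per second with dye lifetimes near 300 s, since bleaching hides long waits.
4. Omit recycling factor once, so that first and repeat bindings can be scored separately.
5. Titrate RF3 from zero and fit τ = 1/ka + (K + [RF3])/(k0·K + k3·[RF3]) to isolate the activation rate, ka. K is RF3's dissociation constant, and k0 and k3 are rotation rates without and with RF3. Repeat bindings lack 1/ka.
6. Fix k3 by timing rotation from productive labeled RF3 arrivals, because the plateau gives only 1/ka + 1/k3.
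7. To exclude artifacts, confirm fast peptide release, similar RF1 departure after rotation in both classes, and a bulk cycle time near the plateau.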